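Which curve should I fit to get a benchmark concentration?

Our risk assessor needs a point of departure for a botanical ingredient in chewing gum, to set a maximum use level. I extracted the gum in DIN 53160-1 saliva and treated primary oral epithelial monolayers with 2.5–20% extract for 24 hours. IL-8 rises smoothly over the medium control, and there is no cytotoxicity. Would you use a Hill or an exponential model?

Run a gum-free saliva titration before fitting either, then repeat the doses at one fixed saliva percentage. Although that recipe has no protein, at 5–20% it can raise IL-8 dose-dependently in these cells, up to around 15-fold, while they remain viable. Your use limit might otherwise describe the saliva.

Test blanks at 1, 2.5, 5, 10 and 20%, assaying neat, 1:5 and 1:25. Divide by the medium control and select the highest percentage inside a tolerance preset from control variation. If none fits, extract in medium or qualify a three-dimensional tissue, where a consistent IL-8 rise is less likely. Any change of recipe, cytokine or model needs fresh blanks, so settle those choices together.

Next, dilute the extract in blank saliva and fit extract divided by matched blank against measured ingredient concentration. Include gum without the botanical to isolate that ingredient. Give your assessor the absolute concentrations and vehicle effect too.

Don't simply divide your old values by 15, since that figure is weakly established. Check additional donors, and verify that a known inflammatory stimulus remains detectable in your vehicle.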